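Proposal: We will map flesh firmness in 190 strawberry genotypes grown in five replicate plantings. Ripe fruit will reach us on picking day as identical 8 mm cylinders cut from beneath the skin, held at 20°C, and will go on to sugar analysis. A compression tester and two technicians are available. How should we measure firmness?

Review: Softening in storage is the obvious concern, but same-day testing answers it.

I looked harder at whether one reading would stand for several tissues, since a difference in one part fades when others stay constant or oppose it. A muscle cell's total receptor content, for instance, can conceal a loss at its surface. In whole strawberries, compression can capture much less genetic signal than separate nine-point hand scores of skin and flesh, possibly through such mixing. There I would keep both scores until the instrument matched their heritability and prediction.

Your cylinders, however, have no skin and are all one size. Only the tissue you want to map bears the load. Use the tester at a fixed speed and depth, and map the genotype means, adjusted for picking date.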